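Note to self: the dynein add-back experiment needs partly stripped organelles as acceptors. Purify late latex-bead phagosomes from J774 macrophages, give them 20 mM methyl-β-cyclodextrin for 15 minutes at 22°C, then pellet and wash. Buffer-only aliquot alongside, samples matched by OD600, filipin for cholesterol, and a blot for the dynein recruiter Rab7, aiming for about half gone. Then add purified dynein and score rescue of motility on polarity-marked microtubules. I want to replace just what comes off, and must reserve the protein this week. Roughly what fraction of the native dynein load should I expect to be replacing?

Treated and buffer-only phagosomes share the incubation, pelleting and washing, so handling losses are controlled. OD600 is dominated by the latex beads and should match particle numbers adequately. The intended difference is the amount of bound dynein, but neither planned measurement reads it: filipin reports cholesterol, and the blot reports Rab7.

Methyl-β-cyclodextrin extracts cholesterol, which need not release either protein. Rab7 is held by prenyl anchors and may stay in the depleted membrane. Even if half of it left, dynein would not necessarily follow in proportion, since only some Rab7 molecules are engaged with effectors and motors. No replacement fraction follows from these conditions, and it could be close to zero.

The two samples also differ in membrane organization, and motility can respond to that directly. Cholesterol-rich domains help gather dynein into teams that engage a microtubule together. Dispersing those domains could weaken minus-end transport while leaving the entire motor load attached, though results on this effect differ between labs. Reduced filipin staining and poor movement would then resemble successful stripping, although there would be no vacancies to fill. Conversely, if dynein did leave together with Rab7, its docking sites would have left too, and purified motor alone would not be expected to restore them. In either case, failed rescue would say little about the added protein.

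The protein reservation should therefore not be based on one half. Before committing this week, run one treated and one buffer-only aliquot and blot the washed, bead-matched pellets for dynein itself alongside Rab7, with a dilution series of known dynein to convert the difference into an amount. If dynein falls substantially while Rab7 largely remains, use the measured deficit as the minimum to replace, allowing excess for incomplete binding and recognizing that cholesterol depletion may still limit rescue. If dynein stays, or leaves only along with its recruiter, abandon cyclodextrin as the stripping step and defer the reservation until a method that releases peripheral motors, such as a salt wash, has yielded suitable acceptors.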